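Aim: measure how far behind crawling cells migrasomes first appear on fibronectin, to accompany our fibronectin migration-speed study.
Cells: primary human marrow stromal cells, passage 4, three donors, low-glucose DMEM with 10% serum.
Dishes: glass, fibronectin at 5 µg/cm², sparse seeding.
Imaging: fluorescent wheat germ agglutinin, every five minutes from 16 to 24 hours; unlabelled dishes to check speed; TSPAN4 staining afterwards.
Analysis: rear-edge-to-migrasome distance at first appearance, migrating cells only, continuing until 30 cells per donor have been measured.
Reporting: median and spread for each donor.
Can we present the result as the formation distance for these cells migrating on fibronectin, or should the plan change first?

By 16 hours in 10% serum, the surface will carry serum proteins and some matrix made by the stromal cells themselves. That would matter if you were attributing the distance specifically to fibronectin binding. Here, however, you are describing cells on fibronectin-coated glass to accompany a speed study on that substrate, and some remodelling is an ordinary part of that condition.

Timing introduces a small error, since the rear edge moves on between a migrasome's formation and the next frame. Stromal cells generally crawl at less than about a micrometre per minute, so five-minute intervals should add at most a few micrometres in a typical frame, against retraction fibres that often extend for tens. Abrupt tail retractions may inflate individual values, but the median is resistant to those. Sparse seeding makes it practical to assign each fibre to its cell, and live imaging distinguishes new structures from old deposits.

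The likeliest way to be misled with clean controls is through the label. Wheat germ agglutinin binds membrane glycoproteins and could alter fibres without altering speed. That remains a risk, but the unlabelled dishes would catch a substantial disturbance of adhesion or rear retraction, and nothing here points to a large effect confined to migrasome position. TSPAN4 staining separately supports the identity of the structures, which the lectin alone could not establish.

Selection would be a problem if you were reporting how often migrasomes form, because you keep going until you have 30 measurable cells. A formation distance exists only for cells that form them, however, and your claim is already restricted to migrating cells. A low yield would cost imaging time without invalidating the distances. Reporting each donor separately also keeps donor variation visible.

The plan can stand. Present the result as the distance at first detectable appearance for these cells migrating on fibronectin-coated glass under the stated conditions.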